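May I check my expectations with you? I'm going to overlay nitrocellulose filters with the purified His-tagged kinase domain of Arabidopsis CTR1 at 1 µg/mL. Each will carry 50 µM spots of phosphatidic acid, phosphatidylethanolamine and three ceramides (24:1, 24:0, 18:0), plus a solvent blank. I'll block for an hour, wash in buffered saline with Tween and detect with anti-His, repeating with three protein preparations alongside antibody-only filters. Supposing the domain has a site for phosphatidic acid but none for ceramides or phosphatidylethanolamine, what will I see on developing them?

If these filters misled me while the solvent blank and antibody-only controls stayed clean, I would suspect the protein sticking to dried lipid simply because it is greasy. Neither control would reveal that. However, it would have to survive blocking and Tween washes at just 1 µg/mL, roughly 30 nM for a domain this size. Badly aggregated protein might manage it, but a soluble preparation is unlikely to give more than faint background. General stickiness should also show on phosphatidylethanolamine and the ceramides, so the panel itself would expose it.

I also wonder about missing real binding because too little phosphatidic acid stays on the filter. A microlitre or two at 50 µM deposits 50–100 pmol, a usual amount for overlays, and long-chain phosphatidic acid is normally retained well enough to detect. A very weak site could be missed, but nothing here points to one.

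So I expect a clear phosphatidic acid spot with all three preparations, with phosphatidylethanolamine, all three ceramides and the solvent blank at or near background, and blank antibody-only filters. That would show a preference for phosphatidic acid among these lipids, although distinguishing headgroup recognition from attraction to negative charge would take another anionic lipid, such as phosphatidylserine.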